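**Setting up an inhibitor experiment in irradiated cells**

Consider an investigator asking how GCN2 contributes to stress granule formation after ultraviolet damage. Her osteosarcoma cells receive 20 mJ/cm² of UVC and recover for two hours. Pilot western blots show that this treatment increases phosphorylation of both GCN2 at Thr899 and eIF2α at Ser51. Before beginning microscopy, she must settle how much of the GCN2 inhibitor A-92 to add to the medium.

A kinase's autophosphorylation and its phosphorylation of a substrate need not decline at the same inhibitor concentration. With A-92, the Thr899 signal can survive doses that already prevent the Ser51 response. Trying to erase it risks reaching concentrations, sometimes only a few times higher, at which the compound itself induces eIF2α phosphorylation.

The investigator therefore titrates against the substrate. She treats irradiated and unirradiated cultures with vehicle or doubling doses from 1.25 to 20 µM and measures the ratio of phosphorylated to total eIF2α. After subtracting the unirradiated vehicle ratio from every value, she divides each irradiated, drug-treated value by the irradiated vehicle value. The working dose is the lowest that brings this fraction near zero without lifting unirradiated cells above baseline, however strong phospho-GCN2 remains.

Because findings vary among laboratories, anyone using this approach should verify the dose against GCN2-depleted cells, expecting similar suppression and a similar phenotype. Remaining granules do not justify more drug, since some UV-induced granule formation and translation arrest persist after GCN2 depletion.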